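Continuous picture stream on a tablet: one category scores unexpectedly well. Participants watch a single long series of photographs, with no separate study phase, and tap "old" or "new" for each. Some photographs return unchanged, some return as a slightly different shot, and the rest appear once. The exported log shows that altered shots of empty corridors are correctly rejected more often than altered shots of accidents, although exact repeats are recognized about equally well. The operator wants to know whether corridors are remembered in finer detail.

Possible cause: The "new" button collects two kinds of trial. An altered shot, or lure, gets that answer when the viewer notices the change, and also when the earlier photograph never comes to mind. A category whose lures are poor reminders can therefore look precise. Running the pictures continuously does not remove this ambiguity, and the existing log cannot resolve it.

Remedy: Add a "similar" button and collect fresh sessions. Tell everyone that "old" means identical, "similar" means resembling an earlier picture, and "new" means completely new. Treat first appearances of unrelated pictures as foils. For each person and category, compute P(similar | lure) − P(similar | foil), and compare categories within participants. Score recognition separately as P(old | repeat) − P(old | foil).

Verification: Tabulate all three answers. If corridor lures draw fewer "similar" taps and more "new" taps than accident lures, their apparent advantage probably reflects failed retrieval. Extra "old" taps would suggest confusion with the original. A reversed category ranking is possible after this change and does not indicate a software fault.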